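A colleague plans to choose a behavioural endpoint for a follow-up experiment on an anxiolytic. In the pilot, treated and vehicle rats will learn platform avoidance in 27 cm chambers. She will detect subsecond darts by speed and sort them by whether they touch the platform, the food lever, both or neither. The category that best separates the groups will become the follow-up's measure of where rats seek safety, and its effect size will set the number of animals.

The endpoint should not be chosen from one set of labels. For darts in this task, a large group difference at a single goal can become undetectable once a second of track is included on each side, and different contrasts can surface. She could end up sizing a whole experiment around a difference in where rats move fast, while believing it measures where they seek safety.

She should classify every pilot dart twice, first from onset to offset and then from 1 s before onset to 1 s after offset. She should compare treated and vehicle rats under each classification and report both, noting which findings change. The wider version is not automatically better, because it might either recover more of one trip or merge separate movements. Any claim of a lever-to-platform trip needs a track or video showing uninterrupted travel.

I would approve the plan with that revision. The follow-up should specify both windows in advance, and its sample size justification should show the pilot effect under each.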